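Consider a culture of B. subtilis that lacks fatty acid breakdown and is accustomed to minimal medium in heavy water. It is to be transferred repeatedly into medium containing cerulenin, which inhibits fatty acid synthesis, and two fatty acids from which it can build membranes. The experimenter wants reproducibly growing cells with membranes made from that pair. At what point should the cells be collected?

The chains in any sample were inherited from the starter, taken up from the medium, or made by the cells. A stopping rule follows from asking what we know about each source.

1. Begin with inheritance. Regrowth to the same density after a 1:20 transfer multiplies the membrane about twentyfold. If no unsupplied chains are added, their share after n passages is f(n) = f(0)/20^n. Two passages leave 0.25% of the starting share.

2. Notice what the formula omits. It assumes that there is no new source of those chains, and it has no term for adaptation. In this system, the supplied pair does become all that is detectable, but the figure given for clearance and adaptation together is five to eight passages. That total does not reveal which process takes longer, so both need measuring.

3. Measure composition. The supplied chains may also occur naturally, so the informative ones are the native chains absent from the feed. Run GC/MS on the starter and every passage, and calculate f(n) as unsupplied native chains divided by total chains. Choose a tolerance, L, to suit the experiment.

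4. Measure adaptation. Grow each passage to an OD600 of 0.8–1.0 and record the time taken, t(n). Growth is steady when t(n) no longer trends across passages.

5. Check synthesis. A parallel culture with cerulenin and no fatty acids must not grow. If it does, retitrate fresh inhibitor and restart. Arrest shows only that synthesis is too low to sustain growth, so step 3 remains necessary.

6. Check uptake. If an unwanted chain persists, analyze a blank containing the medium and the BSA used to carry the fatty acids.

The two requirements are separate, and meeting one does not guarantee the other. Provide for five to eight passages, continue while either is unmet, and collect the cells when f(n) is below L and t(n) is steady.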